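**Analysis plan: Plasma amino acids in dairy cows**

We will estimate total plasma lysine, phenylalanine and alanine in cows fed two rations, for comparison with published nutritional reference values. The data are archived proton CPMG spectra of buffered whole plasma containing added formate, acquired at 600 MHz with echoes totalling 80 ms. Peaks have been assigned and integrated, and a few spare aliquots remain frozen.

Metabolites exchanging rapidly with protein lose CPMG signal and gain linewidth together, so integrals alone understate totals. For each analyte in each cow, we will therefore calculate excess width as its half-height width minus that of a matched protein-free standard, minus the corresponding difference for formate, which tracks shimming. Estimated totals will equal visible concentration × (0.9984 + 0.567 × excess width in Hz), with no additional T₂ adjustment. Because this calibration may differ for bovine plasma, we will verify it by extracting the spare aliquots with methanol.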